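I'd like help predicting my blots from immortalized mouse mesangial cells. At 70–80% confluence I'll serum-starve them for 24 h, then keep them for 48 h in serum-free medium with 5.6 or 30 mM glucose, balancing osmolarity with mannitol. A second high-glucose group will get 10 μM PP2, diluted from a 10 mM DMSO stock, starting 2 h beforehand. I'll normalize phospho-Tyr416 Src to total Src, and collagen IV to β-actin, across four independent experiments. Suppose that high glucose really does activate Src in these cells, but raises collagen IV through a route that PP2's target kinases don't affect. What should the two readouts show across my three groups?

The first question is whether PP2 lasts. At 10 μM, 2 mL contains 20 nmol, vastly more than the cells' Src, and there is no serum to bind it. Cellular inhibition typically needs low micromolar concentrations, so most of the drug would have to disappear for the signal to recover fully. Partial suppression is more plausible than failure. The accompanying 0.1% DMSO is unlikely to move either readout much, although you should match it across groups.

Glucose supply is tighter. Assuming 2 mL and half a million cells, the control holds about 11 μmol, against rough consumption of 2–7 μmol over 48 hours. It will decline but probably not run out, while the high-glucose wells remain high. Replacing medium and drug at 24 hours would give you extra margin on both counts.

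I would expect phospho-Tyr416/total Src to be at baseline in 5.6 mM glucose, raised in 30 mM glucose, and back near or below baseline with PP2, since this site is largely autophosphorylated. Collagen IV/β-actin should be at baseline in the control and raised to a similar degree in both high-glucose groups. Under your supposition, PP2 lowers Src phosphorylation while leaving the collagen increase intact.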